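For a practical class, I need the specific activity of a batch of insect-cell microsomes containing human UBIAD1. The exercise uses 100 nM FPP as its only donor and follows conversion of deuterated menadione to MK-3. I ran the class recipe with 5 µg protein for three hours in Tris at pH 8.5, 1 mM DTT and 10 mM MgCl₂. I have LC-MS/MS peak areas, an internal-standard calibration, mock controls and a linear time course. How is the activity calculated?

The measured product reflects both enzyme and buffer, so first consider whether the buffer suits the donor. Added magnesium is a problem when these microsomes use GGPP, because MK-4 formation is highest without it. With FPP or GPP, it stimulates activity up to 30 mM. You use only FPP and make no comparison between donors, so keep your recipe and calculate as usual.

Product and internal standard undergo extraction together, so their peak-area ratio R tracks the product amount n. With a calibration of R = a × n + b, where n is in picomoles per reaction,

n = (R − b)/a.

Subtracting the mock value leaves the product attributable to UBIAD1. Because accumulation is linear, that amount equals specific activity multiplied by time and protein mass. Therefore,

specific activity = (n − n_mock)/(3 h × 0.005 mg).

Report this as pmol MK-3 per hour per mg, stating the donor, pH and MgCl₂. Responses vary between labs, so check magnesium and pH when you adopt another preparation. Your present value needs no correction.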